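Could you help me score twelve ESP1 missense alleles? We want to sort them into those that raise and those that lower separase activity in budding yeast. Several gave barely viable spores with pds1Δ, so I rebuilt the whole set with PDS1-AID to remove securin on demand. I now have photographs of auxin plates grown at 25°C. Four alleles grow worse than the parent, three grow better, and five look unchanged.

First, spot the parent carrying an extra wild-type ESP1 on a centromeric plasmid beside an empty-vector control, using an auxin dose that leaves the control struggling but visible. This shows what more separase does.

It is tempting to call your four sick alleles weak, but the degron leaves residual securin, and such cells can be harmed by too much separase activity. If the plasmid impairs growth, score those four as more active and the three healthier ones as less active. Otherwise, withhold those labels. Disregard the spores when assigning direction, because either class can sicken pds1Δ.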